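Suppressing an activity often leaves a residue, which a powerful input can magnify. Consider T7 promoters in engineered bacteria. Even saturating repressor fails to silence them, possibly because polymerase gets in before repressor returns to newly copied DNA. More polymerase means more leak, so assuming complete shutoff overestimates repression.

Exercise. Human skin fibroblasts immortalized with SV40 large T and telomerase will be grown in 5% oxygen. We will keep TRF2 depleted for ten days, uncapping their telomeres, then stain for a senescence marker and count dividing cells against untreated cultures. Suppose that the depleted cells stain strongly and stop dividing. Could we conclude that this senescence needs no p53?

Solution. The inference treats an inhibited protein as a missing one, just when its stimulus is strongest. Under such pressure, a small uninhibited share may be sufficient. Large T takes the repressor's role and persistent damage the polymerase's, although no shared mechanism is implied. The error would be to exclude p53 while it was contributing.

We could conclude only that arrest occurs despite large T. Mouse fibroblasts immortalized this way are not p53-null: after TRF2 deletion they induce p53 targets and stop proliferating, probably because enough p53 is activated. Human cells may differ, so check them. Compare CDKN1A, MDM2 and GDF15 with untreated cultures by quantitative PCR, and test RNA-seq data for Hallmark p53 enrichment. Coordinated induction would indicate an active pathway. To claim independence, show that arrest persists after deleting the p53 gene.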